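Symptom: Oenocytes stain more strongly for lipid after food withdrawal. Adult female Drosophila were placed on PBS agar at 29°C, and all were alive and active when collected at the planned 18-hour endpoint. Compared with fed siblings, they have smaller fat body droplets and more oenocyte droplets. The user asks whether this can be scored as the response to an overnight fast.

Yes, score it as usual. PBS agar misleads when death times are taken as the duration of energy reserves, or when early deaths cut off the later days of a fast. Those experiments call for agar with the holidic diet's minerals and buffer. Here, collection came at 18 hours with every fly alive, and conventional medium suits such acute work. Oenocytes normally accumulate lipid early while the fat body loses it. Measure droplet area blind to treatment, average within each fly, and compare with the fed siblings, stating the medium and duration.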